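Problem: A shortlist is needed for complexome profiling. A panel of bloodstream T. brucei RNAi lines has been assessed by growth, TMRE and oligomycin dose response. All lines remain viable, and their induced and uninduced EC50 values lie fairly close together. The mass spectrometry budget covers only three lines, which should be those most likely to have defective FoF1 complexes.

The only drug tested acts on the ATPase itself. Even severe subunit depletion shifts oligomycin sensitivity only around twofold, so this shortlist could largely reflect noise.

Remedy: Repeat the curves with carboxyatractyloside, which blocks ATP import through the ADP/ATP carrier and can produce shifts above tenfold. Evidence is sparse, so include a known subunit knockdown. Shortlist lines whose uninduced-to-induced EC50 ratio exceeds parental variation, then check native complexes and carrier levels by immunoblot before booking the instrument. Do not treat the largest ratio as the greatest complex loss.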